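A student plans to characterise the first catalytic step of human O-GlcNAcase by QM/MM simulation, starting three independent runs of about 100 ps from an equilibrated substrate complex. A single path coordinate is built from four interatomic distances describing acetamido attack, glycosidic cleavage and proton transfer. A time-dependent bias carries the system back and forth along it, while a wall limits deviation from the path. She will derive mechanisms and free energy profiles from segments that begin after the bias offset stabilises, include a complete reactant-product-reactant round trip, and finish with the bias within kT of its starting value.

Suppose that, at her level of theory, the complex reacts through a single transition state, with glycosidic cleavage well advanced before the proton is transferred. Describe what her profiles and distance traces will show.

I start with the chemistry. The acetamido oxygen attacks the anomeric carbon, assisted by Asp174, while Asp175 protonates the departing glycosidic oxygen. These events can be staggered within one elementary step, so late proton transfer need not create a second barrier.

Could the single coordinate hide that staggering? It would if the wall were tight enough to force all four distances to change together. But a path can curve through distance space, and a wall ordinarily leaves room to relax around it. Unless the runs press persistently against the wall near the barrier, I would expect the underlying order to show through.

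I also wonder whether 100 ps allows the sugar pucker and leaving group to keep up. Serious lag would make forward and reverse crossings differ and distort the barrier. However, these are mostly local motions in a preorganised complex, and her requirement for a round trip with a settled, returning bias guards against the worst hysteresis. I would expect some scatter in barrier height, but no invented intermediate.

Her profiles should therefore show a substrate minimum and a bicyclic oxazoline or oxazolinium minimum, separated by one main maximum, perhaps with a shoulder where the proton moves. In forward crossings, the glycosidic bond will lengthen first, from roughly 1.45 Å to 2 Å or more near the transition state, while the acetamido oxygen approaches from roughly 3 Å towards its final 1.5 Å. The Asp175 O–H distance will stay near 1.0 Å through much of that cleavage, although its hydrogen bond to the glycosidic oxygen tightens. The two proton distances will then cross over fairly sharply. Return crossings will reverse this order, and the lag will be clearest when distances are plotted against path progress. All three runs should describe a concerted but asynchronous reaction with an oxocarbenium-like transition state.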